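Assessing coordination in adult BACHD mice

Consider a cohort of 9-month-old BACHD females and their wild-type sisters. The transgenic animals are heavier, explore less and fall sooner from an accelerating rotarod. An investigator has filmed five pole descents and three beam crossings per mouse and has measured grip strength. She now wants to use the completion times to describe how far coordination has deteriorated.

Although these animals seem likely to be slow, she should expect them to finish sooner. Between 2 and 12 months, BACHD mice can descend faster than wild-types by roughly one to two standard deviations, and can cross beams faster while slipping more. The mechanism is untested, and the direction depends on the model: heterozygous zQ175 mice tend to descend slowly at 6 months. Reports also differ across laboratories, so she should check her own apparatus using two-sided comparisons.

The essential step is to pair every time with a count of slides, falls or slips. Speed accompanied by extra errors does not indicate superior coordination.

She should time starting, turning and the whole descent separately. Because a mean of the four shortest trials may favor slides, she should also compare controlled descents alone, stating how many trials each genotype lost. Restricting mutants to those within two standard deviations of mean wild-type weight helps assess the contribution of obesity. Finally, she should set the times against rotarod scores and grip strength divided by body weight, since raw force can conceal weakness in heavy mice.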